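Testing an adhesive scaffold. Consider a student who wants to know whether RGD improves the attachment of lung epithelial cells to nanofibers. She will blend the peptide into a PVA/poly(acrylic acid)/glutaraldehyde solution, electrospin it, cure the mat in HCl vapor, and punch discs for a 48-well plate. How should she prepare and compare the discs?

A quick test on water-soaked discs could wrongly dismiss RGD as ineffective. Water slowly extracts the peptide, so cells aggregate or detach while the fibers appear unchanged. She should instead begin with 12 hours in room-temperature 1 M NaOH, then rinse with medium until the pH settles at normal. The peptide is retained, although how is unknown, and adhesion improves. Several hours after seeding, she should shake the plate (50 rpm, 10 minutes) and count what remains. She should accept the benefit when treated RGD discs surpass both treated plain discs and water-soaked RGD discs.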